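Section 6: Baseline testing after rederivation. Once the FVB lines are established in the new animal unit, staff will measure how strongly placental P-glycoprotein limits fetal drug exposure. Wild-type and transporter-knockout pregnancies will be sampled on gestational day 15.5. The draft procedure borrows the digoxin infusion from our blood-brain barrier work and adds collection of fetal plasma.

The borrowed probe is the weak point. In late-pregnant FVB mice, P-glycoprotein deletion raises digoxin's maternal brain-to-plasma ratio roughly fortyfold but scarcely alters its fetal-to-maternal ratio.

1. Infuse paclitaxel to steady state instead, because deletion roughly triples its fetal ratio on day 15.5.
2. Mate knockout females with knockout males, because the placental barrier carries the fetal genotype.
3. Collect maternal and fetal plasma at the same gestational age in both groups, because the signal changes with age.
4. Report the knockout fetal-to-maternal ratio divided by the wild-type ratio, because that comparison isolates the pump's contribution.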